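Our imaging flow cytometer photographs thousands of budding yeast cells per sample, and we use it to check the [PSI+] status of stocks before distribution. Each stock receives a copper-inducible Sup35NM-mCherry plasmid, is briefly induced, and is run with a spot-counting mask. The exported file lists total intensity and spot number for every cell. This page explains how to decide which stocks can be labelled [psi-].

1. Label stocks without mCherry spots as undetermined. Known [PSI+] cells usually look diffuse with this fusion, probably because cleavage releases soluble fragments that still fluoresce. Collecting more events or gating on bright cells cannot correct that.
2. Rerun them with Sup35NM-GFP, or with Sup35NM-TagRFP-T if you need red. This matters most, because these fusions reveal aggregates that mCherry misses.
3. Include known [PSI+] and [psi-][pin-] strains with the same plasmid. Induce everything with 50 µM copper sulfate for the shortest time that gives clear spots in the positive. If it stays diffuse, the run cannot support any negative call.
4. Apply one mask throughout and compare each stock's fraction of spotted cells with both controls. Count rings and rods separately, since they suggest new aggregation in [psi-][PIN+] cells.
5. Before labelling a stock, check for SDS-resistant Sup35 by semi-denaturing agarose electrophoresis, which does not depend on the tag.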